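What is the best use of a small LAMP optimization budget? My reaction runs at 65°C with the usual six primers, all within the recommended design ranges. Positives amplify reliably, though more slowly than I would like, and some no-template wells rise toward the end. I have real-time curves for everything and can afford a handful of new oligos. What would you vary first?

Cut both F1c and B1c back to roughly 12-17 nt, removing bases from their 5′ ends, and compare several lengths. Staying inside the recommended 20-22 nt window skips a region where reactions are often quicker or quieter, possibly because shorter inner primers misfold and interact less.

A sensible order is four matched FIP/BIP pairs, with stems around 17 nt/57°C, 15-16 nt/52°C, 14 nt/47°C and 12 nt/40°C. Those are nearest-neighbor Tm values for the stem alone, so AT-rich sequence will need a little more length. Keep F2, B2 and your remaining primers as they are, and dimer-check each whole oligo.

Don't drop the shortest pair because it looks implausible. Sometimes it is the only clean one. Don't skip the middle ones either, as the trend is bumpy.

Record replicate positives and blanks for 90 minutes. Shortlist the pairs whose worst blank looks best, and keep the fastest of those, even if a dirtier pair beats it. Some sets never clean up and need a new site. This hasn't been established across many genes or mixes, so finish with about 20 negatives and a dilution series in your sample matrix.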